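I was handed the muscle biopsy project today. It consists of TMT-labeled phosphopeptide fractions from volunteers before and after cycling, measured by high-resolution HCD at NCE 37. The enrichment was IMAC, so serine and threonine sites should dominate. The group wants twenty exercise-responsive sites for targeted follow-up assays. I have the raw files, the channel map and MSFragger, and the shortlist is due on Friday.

I cannot rank a site whose peptide goes unidentified, so what will these spectra contain? At this energy, most fragments will have shed their phosphate. My instinct is to cover both outcomes with variable phosphate plus labile offsets, but intact candidates would contribute little evidence. That combination only catches up around NCE 25. Offsets alone should beat it by a few percent with TMT, compared with roughly 15% without labels.

I will therefore remove variable phosphate and set labile STY offsets of 0, 79.96633, 159.93266 and 239.89899. The summed masses take care of multiply phosphorylated peptides. I also need delta mass localization, a −18.01056 fragment remainder and neutral loss removal, with no diagnostic or peptide remainder ions.

After reporting shifts as variable modifications and filtering Percolator results to 1% FDR, I will place sites using PTMProphet's lability mode. Its phosphoric acid loss stays off because water loss could mislead it. Then I can test normalized reporter intensities within volunteers, choose twenty confidently localized sites and inspect their spectra before anyone orders standards.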